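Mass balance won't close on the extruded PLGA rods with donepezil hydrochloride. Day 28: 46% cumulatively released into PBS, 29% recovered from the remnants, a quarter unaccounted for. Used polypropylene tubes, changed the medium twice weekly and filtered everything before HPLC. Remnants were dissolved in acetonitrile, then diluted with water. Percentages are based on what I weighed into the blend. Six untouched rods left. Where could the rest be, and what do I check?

My best bet is that the rods never contained the full amount. Drug can stay on the mixing equipment or spread unevenly along the strand, so blend weight is an unreliable denominator. Weigh and assay three untouched rods, keeping three in reserve. If they contain about 75% of nominal, recalculating against measured content closes your balance.

That assay needs a sound extraction, which is my second suspect. The hydrochloride dissolves poorly in neat acetonitrile, and adding water precipitates PLGA, which can carry drug onto the filter. Halve each of the three rods and put one weighed half through your current method. Dissolve the other completely in DMSO, dilute tenfold with acidified methanol, centrifuge and re-extract the pellet, using matched standards. A higher result this way points to extraction, while equally low results point to loading. Confirm by spiking blank PLGA, preferably degraded because its acid ends bind basic drugs, and look for 95 to 105% recovery.

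Third is adsorption to filters or tubes, which adds up over eight medium changes and costs no rods to test. Compare a low-concentration standard in PBS before and after filtering, then hold some in polypropylene and glass at 37 °C for four days. If the filter takes drug, centrifuge instead or validate a discard volume. If the tubes do, switch to whichever glass or low-binding vessel recovers it. Extract any original tubes, filters and pellets you still have with acidified methanol, as the missing drug may be there.

Degradation comes last. Look for new peaks in the rod extracts, held standards and old chromatograms. Peaks in untouched rods call for cooler or shorter extrusion, while loss in PBS calls for more frequent changes and prompt analysis.

If all that comes back clean, run the last three rods with the improved extraction and tube rinses, sacrificing one each at days 7, 14 and 28 to see when the gap opens. I'd accept 90 to 110% of measured content.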